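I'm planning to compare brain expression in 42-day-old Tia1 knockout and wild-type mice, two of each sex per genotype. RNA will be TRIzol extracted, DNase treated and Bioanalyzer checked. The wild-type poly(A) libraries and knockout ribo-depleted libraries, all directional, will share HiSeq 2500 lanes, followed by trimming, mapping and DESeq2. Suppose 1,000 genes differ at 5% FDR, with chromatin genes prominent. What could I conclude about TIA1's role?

My first thought is whether a thousand hits could be noise from testing so many genes in eight mice. That is unlikely, because DESeq2 handles four animals per group reasonably, the sexes are balanced and sharing lanes limits sequencing batch effects. The differences would probably be reproducible. But the FDR says nothing about what caused them.

When I trace the two groups, I find that every wild-type library is poly(A) selected and every knockout library is ribo-depleted. Those methods sample different RNA populations. Ribo-depletion retains non-polyadenylated transcripts, many noncoding RNAs and unspliced pre-mRNA, which is abundant in brain. Poly(A) selection loses much of that material. The same RNA prepared both ways can readily differ at thousands of genes, so the effect is large enough to explain the entire list.

The chromatin theme makes me more suspicious. Replication-dependent histone mRNAs mostly end in a stem-loop instead of a poly(A) tail, so they will appear strongly increased in the knockout libraries even if TIA1 does nothing. There are enough of these genes to drive chromatin and nucleosome enrichment by themselves. I would expect to see them alongside more intronic reads and small nuclear and nucleolar RNAs.

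I can't fix this by adding library type to the model, since it coincides exactly with genotype. Dropping histone genes would leave subtler biases throughout the remainder.

So I could conclude nothing reliable about TIA1 from this result, and the likeliest source of the chromatin signature is library preparation. I would prepare all eight samples by one method, with genotypes mixed within batches, choosing ribo-depletion if histone or unspliced transcripts matter. If the libraries already exist, I would remake them together from the stored RNA.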